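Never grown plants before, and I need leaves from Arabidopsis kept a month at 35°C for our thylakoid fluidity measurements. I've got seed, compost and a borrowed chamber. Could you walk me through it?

Arabidopsis can grow for a month at 35°C, but keep the relative humidity at 80% or more. In drier air plants can stall or die, probably because leaves lose water faster than roots supply it, even in damp compost. The exact threshold is uncertain, so pilot a few pots first. Allow about nine weeks.

1. Run the chamber for a few days with a temperature and humidity logger at plant height. Check that it holds 80% at 35°C. If not, add a humidifier or vented clear covers and recheck the temperature. Then set 22°C, about 60% humidity and 120 to 150 µmol photons per square metre per second. Use 8 to 10 hours of light daily to delay flowering.
2. Fill 7 cm pots with moist compost mixed three to one with perlite. Prepare twice as many as you need, including controls, which will need a second space at 22°C with matching light. Keep them at 60% humidity, which is about as drying as 80% at 35°C.
3. Place three or four seeds on each surface with a damp toothpick, without burying them. Cover with a clear lid and refrigerate at 4°C for three days to even out germination.
4. Move them into the chamber. Ease the lid off after about a week, then thin to one plant per pot.
5. When the surface starts to dry, stand the pots in water for 20 minutes and drain. Give half-strength liquid feed fortnightly from week three.
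6. At three to four weeks old, move the controls out, raise the humidity to at least 80%, and raise the temperature over three or four days. Check water and humidity daily from then on, and shuffle the pots weekly.
7. After the month, harvest green leaves that formed during treatment, at the same time of day for both groups. Isolate thylakoids from fresh leaves, working cold and in dim light. Ask how much tissue the prep needs before sowing, as you may have to pool several plants per replicate.

If new leaves bleach or growth stops, check the logger first. If the humidity held, fall back to 35°C days with 25 to 28°C nights, or a month at 28 to 30°C, if that suits your question. Sowing a backup tray two weeks later makes either change much less painful.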